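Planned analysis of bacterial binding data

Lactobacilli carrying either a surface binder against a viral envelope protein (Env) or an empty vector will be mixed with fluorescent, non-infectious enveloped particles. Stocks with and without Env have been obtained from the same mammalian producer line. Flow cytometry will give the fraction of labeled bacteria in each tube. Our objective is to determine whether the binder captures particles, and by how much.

**Binding conditions.** Samples and controls will be incubated in PBS containing 2% BSA and 50 mM methyl-α-D-mannopyranoside, at matched particle doses. Particles without Env retain producer-cell glycoproteins and can stick to lactobacilli more than particles with Env do. Treating them as a blank would therefore understate capture. Bacterial lectins are the likely cause, and albumin does not compete for their sugar-binding sites.

**Validation.** Support for this approach comes from a narrow range of materials, so the first run will cross both particle types with both strains, in the presence and absence of sugar. We will accept the buffer if Env-deleted binding becomes low and comparable between strains while Env-bearing binding to the display strain holds steady. A severalfold fall in background is plausible. Otherwise, we will titrate the sugar or try another competitor.

**Estimate.** We will present all four percentages and define binder-dependent capture as display minus empty-vector signal with Env-bearing particles. Separate tag staining will show what fraction of cells displays the binder.

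**Exceptions.** Sugar will be omitted for mannose-recognizing binders and for measurements meant to include natural adhesion.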